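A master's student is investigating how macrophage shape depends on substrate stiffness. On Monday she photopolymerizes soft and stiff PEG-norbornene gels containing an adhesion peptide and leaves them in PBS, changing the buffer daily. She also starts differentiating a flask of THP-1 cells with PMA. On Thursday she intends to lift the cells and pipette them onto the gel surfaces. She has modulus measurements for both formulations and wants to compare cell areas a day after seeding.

Question 1. When does the timing of THP-1 differentiation threaten survival in PEG gels, and does that apply here?

Answer. The risk arises when macrophages are mixed into liquid precursor and a radical reaction forms the gel around them. They can survive poorly where monocytes do well, so the default for embedding is to cast monocytes and add PMA afterward. Laboratories report mixed outcomes, and anyone embedding these cells should check both orders. This student's cells, however, land on top of gels cured three days earlier. The short-lived radicals are gone and nothing is encapsulated, so she can differentiate in the flask as planned.

Question 2. How should she carry out the experiment?

Answer. She should follow an ordinary surface-seeding procedure.

1. Complete 72 hours of differentiation with 200 nM PMA in RPMI containing 10% serum.
2. Equilibrate the washed gels in warm culture medium.
3. Wash the cells at least twice to remove PMA, and detach them gently.
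4. Pellet them at 150 × g for five minutes, resuspend them in PMA-free medium, and count the viable cells.
5. Seed equal viable numbers per unit area on both formulations and on a plastic control, sparsely enough that cell outlines will not touch.
6. After 24 hours, apply a live/dead stain and image several randomly chosen fields on each gel.
7. Measure the areas of live cells and average them for each gel, treating gels as the replicates.

Question 3. What should she confirm before attributing a difference in area to stiffness?

Answer. She needs the usual controls for replated cells. The formulations should carry the same concentration of adhesion peptide, and she should record attachment and viability on each. Poor survival on both gels and plastic would suggest rough harvesting, whereas poor attachment only on gels would suggest an unsuitable ligand. If these checks are satisfactory, she can compare the areas directly.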